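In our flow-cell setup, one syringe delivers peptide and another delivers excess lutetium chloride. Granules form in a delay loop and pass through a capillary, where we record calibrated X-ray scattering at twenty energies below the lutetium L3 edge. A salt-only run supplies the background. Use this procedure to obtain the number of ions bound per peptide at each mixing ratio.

1. Build the spheres from peptide·Luₓ, water and an independent LuCl₃ phase, because granules can carry accumulated salt that the salt-only run cannot cancel.

2. Refine against the nonresonant, cross and resonant signals together, varying each solute's density and volume fraction. This lets the lutetium number density divide as x·n_complex + n_salt.

3. Take binding from x alone. A homogeneous sphere awards every ion to the peptide and can read around ten times too high.

4. Compare x with metal and peptide assays of washed granules from the outlet, since scattering leaves the division ambiguous.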